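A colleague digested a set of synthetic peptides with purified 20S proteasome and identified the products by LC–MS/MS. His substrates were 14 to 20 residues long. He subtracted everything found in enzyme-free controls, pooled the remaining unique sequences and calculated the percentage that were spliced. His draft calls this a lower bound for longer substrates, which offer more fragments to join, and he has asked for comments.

The lower-bound claim probably has the direction wrong. Lengthening a substrate mostly adds ordinary cleavage products from its interior, so the spliced share tends to decline. Roughly half of products carrying an original end are spliced, compared with about 13% of internal ones, and his short substrates favor the first group.

He should mark every product containing the first or last substrate residue, checking both splice partners and flagging uncertain mappings. He should then report the spliced fraction of marked products, T, that of unmarked products, I, and the marked proportion, w. His total equals wT + (1 − w)I. A pilot digest of a longer substrate would supply a new w and show whether T and I hold, which matters because the typical values rest on limited evidence.

His subtraction is also incomplete. The enzyme can trim synthesis impurities into apparent splices that no enzyme-free tube contains. He should search undigested material for deletions and other faults, reject products with matching junctions, and verify the important survivors using an independent synthesis.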